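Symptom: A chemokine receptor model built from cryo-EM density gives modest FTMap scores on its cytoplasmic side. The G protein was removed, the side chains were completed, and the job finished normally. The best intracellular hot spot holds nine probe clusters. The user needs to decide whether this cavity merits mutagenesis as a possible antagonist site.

Check where the cavity ranks within this model. Pursue it if either FTMap or FTSite places it among the first three. Failing that, total its neighboring hot spots, with centers within about 5 Å in the same cavity, and see whether it then gets there.

Nine clusters is no reason for rejection. The soluble-protein standard of 16 excludes GPCR pockets that bind potent ligands, probably partly because other sites compete for probes. Experience comes mainly from crystal structures, so try a cryo-EM model with a known modulator as a control. Passing establishes only a candidate.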